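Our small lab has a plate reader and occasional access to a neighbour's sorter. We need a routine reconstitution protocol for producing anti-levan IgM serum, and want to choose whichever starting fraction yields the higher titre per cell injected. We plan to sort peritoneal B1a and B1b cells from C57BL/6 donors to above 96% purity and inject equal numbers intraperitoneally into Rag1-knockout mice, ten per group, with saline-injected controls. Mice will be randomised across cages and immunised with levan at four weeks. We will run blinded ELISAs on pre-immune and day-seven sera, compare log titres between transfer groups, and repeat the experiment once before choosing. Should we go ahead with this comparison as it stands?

The quantity to be maximised is anti-levan IgM titre per cell injected, so each possible problem matters only if it could lead to choosing the less productive preparation.

The first question is whether the recipients can respond. Rag1-knockout mice lack mature B and T cells, but levan is a T-independent polysaccharide antigen, and B1 cells maintain themselves after peritoneal transfer. Four weeks for engraftment and a day-seven bleed are reasonable for an IgM response. The hosts make no antibody of their own, and the saline group establishes assay background.

The two fractions may differ in survival, expansion or migration, so equal injected numbers need not give equal numbers at immunisation. That would confound a claim about intrinsic responsiveness, but here better engraftment is a legitimate way of delivering more antibody per injected cell. Similarly, the few per cent of contaminating cells could expand and contribute to the titre. Routine preparations sorted with the same gates will carry similar contaminants, so the experiment tests the material that will actually be used. Neither issue calls for cell tracking or extra sorter time.

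B1 cells also secrete natural IgM, some of which may bind levan before immunisation. The pre-immune sera will show how much was already present, while the day-seven titre remains the relevant measure of yield.

Finally, cage effects, reader bias or one unusual sort could produce a false winner. Randomisation, blinding and the repeat address these. Ten mice per group gives about 80% power for a difference of 1.3 standard deviations in log titre, and the repeat adds precision. A difference too small to emerge consistently would make a wrong choice correspondingly cheap.

None of these risks is likely to misdirect the choice of starting fraction, and the comparison should go ahead as it stands.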